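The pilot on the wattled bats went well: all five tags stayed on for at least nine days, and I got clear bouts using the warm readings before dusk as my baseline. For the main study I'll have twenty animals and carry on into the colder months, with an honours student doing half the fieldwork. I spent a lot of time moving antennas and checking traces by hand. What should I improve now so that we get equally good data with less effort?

Put your effort into automatic logging and scoring, but change the baseline first. In colder months bats may stay torpid through dusk for days, or read cool even as they leave, so those readings could give a very low threshold and hide real bouts. An easily scripted threshold is each bat's 80th percentile of all valid readings minus 3°C. This rule of thumb needs over a fifth of readings to be warm, which may not hold in winter, so have the script plot it on every trace and flag thresholds below about 30°C. For those bats, build the baseline from confirmed warm periods, such as the plateau after a full arousal. Keep a fixed torpor threshold, say 28°C, as a fallback and cross-check.

To cut antenna moves, leave scanning loggers with omnidirectional antennas at the roost clusters, recording each bat every five to ten minutes, and keep a Yagi for missing animals. Tag in batches of about five, with batches spread across the season. Put a temperature logger at each roost, and calibrate tags down to winter temperatures, since cold tags pulse slowly and the receiver must listen long enough to time them.

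Test the scoring script against your hand-scored pilot, then have it produce daily plots and flag gaps and long periods near ambient. Review those plus a random tenth of the rest. A shed tag can resemble multiday torpor, so wait for an arousal before deciding.

Give the student a one-page checklist and do the first few attachments together, with rabies vaccination completed before any handling. Share the work throughout so that observer isn't confounded with season.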